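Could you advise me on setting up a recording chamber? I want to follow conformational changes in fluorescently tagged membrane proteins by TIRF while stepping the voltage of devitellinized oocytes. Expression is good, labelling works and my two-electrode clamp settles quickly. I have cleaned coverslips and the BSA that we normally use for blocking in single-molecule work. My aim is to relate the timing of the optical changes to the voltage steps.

Coat the glass with high-molecular-weight polyethylenimine instead of BSA. Although cationic, it forms a hydrated, conductive cushion thin enough for TIRF. Without that spacing, the imaged membrane seals down and lags behind the electrodes' reading, and BSA adds only a few nanometres.

Apply the 750,000 molecular weight polymer at about 8.6 mg/mL in recording saline for 30 minutes. Wash thoroughly with saline, leave the chamber full and add the oocyte. The achievable speed is poorly characterized, so use di-8-ANEPPS to verify that the underside charges several times faster than your protein moves.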